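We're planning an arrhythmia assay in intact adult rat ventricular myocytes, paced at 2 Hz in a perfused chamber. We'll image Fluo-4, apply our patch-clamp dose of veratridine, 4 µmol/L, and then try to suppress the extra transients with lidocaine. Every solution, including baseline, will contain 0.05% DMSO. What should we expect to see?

Solvent effects are the usual concern, but your DMSO is low and constant throughout.

I'd be more careful about moving a dose from a tightly controlled preparation into one with its feedback restored. Once an effect can compound with repetition, the amount needed may fall enormously.

Your cells will fire twice a second, with no pipette to steady their voltage or sodium. Sodium gained on each beat can then promote calcium loading. This probably explains why paced mouse myocytes can develop unpaced transients at only 20 nmol/L, and overload irreversibly at higher doses. I suspect that your rat cells will hypercontract at 4 µmol/L, making lidocaine look useless.

The mouse evidence is slim, and your species and rate differ, so check with a titration. Start around 20 nmol/L, allow several minutes, and count peaks between logged stimuli over a continuous 50 seconds. Use a little more if cells remain regular, and less if they begin to round up. Adopt a dose at which events persist and cells survive the whole run. There, 50 µmol/L lidocaine should lower the count, and washing it out should restore it.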